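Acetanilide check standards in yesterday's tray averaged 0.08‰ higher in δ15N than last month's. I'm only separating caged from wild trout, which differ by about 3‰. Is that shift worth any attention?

No, that shift is fine, and you can carry on. Routine δ15N precision on an elemental analyser is about 0.1 to 0.2‰, so 0.08‰ is ordinary variation between runs. It is also less than 3% of the difference you are looking for, and the fish within each group will almost certainly vary by more.

Normalise yesterday's tray to its own calibration standards as usual, and keep the data. I wouldn't subtract the 0.08‰ or rerun anything, because the acetanilide is only an independent check if you leave it out of the correction.

Add the value to your control chart, and use all your acetanilide results across trays to report long-term precision. It would only deserve attention if it moved more than about 0.2 to 0.3‰ from its accepted value, or kept climbing over several runs. In that case, look first at the blanks, air leaks and the state of the reduction copper.

For the remaining trays, mix caged and wild fish within each run so that any small offset affects both groups equally. A homogenised trout sample included in every tray is also handy, because it shows your precision on real tissue.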